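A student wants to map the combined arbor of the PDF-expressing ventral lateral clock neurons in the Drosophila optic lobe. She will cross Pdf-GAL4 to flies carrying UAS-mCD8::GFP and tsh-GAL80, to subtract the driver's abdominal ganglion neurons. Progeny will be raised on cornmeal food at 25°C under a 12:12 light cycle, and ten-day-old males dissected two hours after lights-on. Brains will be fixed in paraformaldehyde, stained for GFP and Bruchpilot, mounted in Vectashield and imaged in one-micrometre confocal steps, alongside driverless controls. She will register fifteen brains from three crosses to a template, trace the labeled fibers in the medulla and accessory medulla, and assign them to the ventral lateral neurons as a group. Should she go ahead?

Assigning fibers to a cell group from a driver pattern works only if no other labeled cells send processes into the same territory. Pdf-GAL4 is unusually favorable here. In the mature brain it essentially labels the small and large PDF-positive ventral lateral neurons. The transient PDF cells of the tritocerebrum normally disappear in the first days of adulthood and lie away from the medulla, so they should not confuse tracing at ten days. The abdominal neurons do not innervate the optic lobe, so even incomplete suppression would be harmless.

The opposite risk is that tsh-GAL80 removes cells she wants. Its activity lies mainly in the ventral nerve cord, and although it is not perfectly confined there, I see no particular reason to expect suppression in these clock neurons. Their distinctive somata, roughly four large and four small per side, will be visible in her stacks, making substantial loss apparent.

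Overlap between the small and large cells in the accessory medulla, and fibers arriving from the opposite hemisphere, would undermine claims about individual neurons or subtypes. They do not undermine a combined map, since all those fibers belong to the group. Likewise, one-micrometre steps may merge fine neighboring branches but are adequate for the arbor's extent and layout. Membrane-bound GFP outlines processes regardless of their peptide content, and dissecting at a fixed time limits variation from daily remodeling. Bruchpilot provides a suitable registration reference, while driverless controls reveal leaky reporter expression.

I would tell her to go ahead as planned. The risk of attributing unrelated fibers to these neurons looks low, and I am quite confident that the design supports a group-level map for males of this age at this time of day.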